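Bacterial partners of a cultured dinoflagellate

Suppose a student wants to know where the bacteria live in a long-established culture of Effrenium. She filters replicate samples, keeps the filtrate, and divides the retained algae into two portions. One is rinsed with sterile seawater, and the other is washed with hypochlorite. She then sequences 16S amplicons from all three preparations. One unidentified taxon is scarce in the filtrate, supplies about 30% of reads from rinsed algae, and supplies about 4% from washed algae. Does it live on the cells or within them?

These data cannot decide. Surface bacteria decline after bleaching, but a bacterium that lives inside algae can decline just as sharply. Hypochlorite may reach and damage internal DNA, or the organism may have an extracellular stage that outnumbers its internal one. Replication excludes neither possibility, and the ratio of the two percentages does not measure the share living inside.

The student should give both values and describe the taxon as closely associated, with its location unresolved. Her report should name surface attachment, an extracellular stage and loss of internal DNA as possible explanations, avoiding "epibiont" and "predominantly external." A full investigation has six steps.

1. Establish association by comparing rinsed algae with filtrate.
2. Place the sequence phylogenetically. Membership of an obligately intracellular lineage, such as the chlamydiae, favors internal replication despite the decline.
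3. Sequence 18S amplicons to look for other eukaryotes that could be the host.
4. Determine location by fluorescence in situ hybridization (FISH), with a taxon-specific probe and an antisense control. This is the decisive step. Orthogonal views of confocal stacks distinguish internal signal from signal on the wall. Confirm by transmission electron microscopy where possible.
5. Examine many cells, since a taxon that dominates the reads may occupy only a minority of hosts. Measure its 16S copies by digital PCR and the fraction of positive hosts by FISH flow cytometry. Then calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). The result includes attached bacteria.
6. Repeat the sampling across the growth curve, because relative abundance can shift severalfold.

Evidence for the depletion of internal residents is limited, and damage to their DNA remains a hypothesis. No correction factor is available, and other hosts or milder washes may behave differently. Imaging the culture in question is the way to check.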